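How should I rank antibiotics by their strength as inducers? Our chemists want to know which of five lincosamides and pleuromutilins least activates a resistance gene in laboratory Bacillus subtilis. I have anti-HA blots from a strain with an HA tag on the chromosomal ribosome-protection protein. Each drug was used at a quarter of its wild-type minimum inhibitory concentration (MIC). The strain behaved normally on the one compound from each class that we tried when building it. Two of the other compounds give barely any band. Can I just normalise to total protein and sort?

Hold off on sorting, because the faint lanes may come from overdosed cells. Tagging can leave one MIC untouched yet lower that of a near relative about eightfold. Your quarter dose would then be double the real MIC, and cells with blocked ribosomes make little protein, however good the inducer. Evidence for such differences is narrow and doesn't tell us how common they are, but you can check directly.

1. Measure MICs for the untagged parent, the HA strain and a knockout in parallel on all five compounds. Cover the knockout's MIC up to double the parent's in twofold dilutions. If plates are scarce, keep every compound and tailor the ranges. Centre the HA range about fourfold below the parent's MIC and extend it at least 32-fold below.

2. For each compound, divide the parent MIC by the HA MIC to get the loss, and the HA MIC by the knockout MIC to get the protection remaining. Repeat any one-well difference before interpreting it.

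3. Keep the reporter if it clearly outperforms the knockout on all five, even where it trails the parent. An eightfold margin is a reasonable guide, though not a validated cutoff. Rebuild it if it nears the knockout or you need native activity.

4. Redo the exposures as series scaled to the HA strain's MICs, collecting growth curves and blots. Induction can peak at just a few percent of the MIC and fade as growth slows, so locate each compound's window separately.

5. Now normalise and rank by peak induction over the untreated HA strain. Give the peak concentration and the tag's cost alongside. Use the HA strain as the reference for any mutants derived from it, too.

6. Confirm the order by measuring transcripts across doses in the untagged parent. A weakened protein can shift the induction curve, and your chemists need the native response.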